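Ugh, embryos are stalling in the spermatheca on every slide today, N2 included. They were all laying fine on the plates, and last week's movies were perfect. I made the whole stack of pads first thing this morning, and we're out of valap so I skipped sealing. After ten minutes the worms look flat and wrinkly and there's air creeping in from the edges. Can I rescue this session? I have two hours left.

Yes, you can very likely rescue it. Flat, wrinkled worms and air creeping in mean the mounts are drying out, and with N2 stalling too, the old pads and unsealed edges are the obvious cause. The shrinking pad both dehydrates and squashes the animals, which stops transit.

1. Discard this morning's pads and the mounted worms. Start again with well-fed young adults from the plates.
2. Make fresh agarose at your usual percentage, since a tube left hot all day will have concentrated. Cast each pad just before use, a little thicker than usual, with two layers of tape as spacers.
3. Add your usual mounting liquid, transfer a few worms quickly, and lower the coverslip without pressing.
4. Seal all four edges straight away. Plain Vaseline works well, either from a syringe or melted and brushed on, and melted paraffin wax is also fine. Failing those, run a little mineral or halocarbon oil around the edge. Avoid nail polish if you can, because its solvents can harm the worms.
5. Keep any waiting slides in a closed dish with a wet tissue, and mount only one ahead.

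Run one N2 slide first and give it about 20 minutes. The worms should stay plump, the edge of the liquid should stay put, and embryos that enter should leave within a few minutes, as they did last week. If so, you will still have well over an hour for real movies, and that slide counts as your control.

If the worms look healthy but still stall, suspect compression and add slightly more liquid or support the coverslip with dabs of Vaseline. If that doesn't help, use fresh buffer and immobilizing reagent, turn down the illumination, and check that the stage isn't warm.

Exclude all of today's earlier movies, including any that look normal, because drying will have affected their timing too.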